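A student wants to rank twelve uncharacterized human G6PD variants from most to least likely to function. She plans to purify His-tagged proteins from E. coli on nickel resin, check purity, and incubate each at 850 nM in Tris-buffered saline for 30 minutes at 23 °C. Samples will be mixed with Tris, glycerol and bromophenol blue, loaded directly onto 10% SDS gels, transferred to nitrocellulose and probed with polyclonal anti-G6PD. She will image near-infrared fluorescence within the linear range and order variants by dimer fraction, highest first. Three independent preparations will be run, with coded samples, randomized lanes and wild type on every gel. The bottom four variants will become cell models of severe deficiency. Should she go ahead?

G6PD needs to form dimers or tetramers to work, so assembly is a reasonable thing to examine. My question is whether a dimer in the tube would still be a dimer on the membrane. The loading mixture contains no SDS and the samples are not heated, which should preserve complexes as far as the well. Once current flows, however, they meet SDS from the gel system. G6PD subunits associate noncovalently, so I would expect much of the dimer to separate during the run.

What would remain at roughly 120 kDa? It could be a detergent-resistant fraction or, since there is no reducing agent, subunits joined by disulfides formed during purification and incubation. Poorly folded variants may expose more cysteines and cross-link more readily, so a damaged protein could even rank above wild type. Larger aggregates could stay in the well or transfer poorly, disappearing from the calculation altogether. Linear imaging and wild type on every gel would not reveal this, because the bias could be perfectly reproducible.

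The His tag worries me less, since all the proteins share it, and a polyclonal antibody is unlikely to lose much binding through a single substitution. Bacterial expression is also reasonable because this enzyme needs no glycosylation. A native gel would preserve assembly better, but would still miss variants that dimerize normally and cannot bind substrate or catalyse the reaction.

I'm quite confident that this ranking risks sending the wrong four variants into cell models, so she should make two changes before proceeding. First, replace the blot with an activity assay, following NADPH formation at 340 nm per amount of enzyme at both saturating and low substrate concentrations. Second, measure the activity remaining after incubation at 37 °C, since severe deficiency often reflects instability. She should choose the four with the least remaining activity, provided they fall well below wild type.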